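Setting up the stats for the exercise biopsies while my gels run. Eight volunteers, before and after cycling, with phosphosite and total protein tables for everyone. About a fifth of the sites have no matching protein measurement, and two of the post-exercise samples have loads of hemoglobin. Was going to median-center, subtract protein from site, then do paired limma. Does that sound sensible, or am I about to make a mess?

That's sensible, provided the hemoglobin doesn't drive the normalization. Both bloody samples are post-exercise, so contamination could pass for an exercise effect.

- Work in log2 and remove hemoglobin and other clear blood proteins, such as albumin and carbonic anhydrase 1, along with their sites, before centering. Check PCA and missingness afterward, since centering can't restore lost muscle signal. If exercise shifts most sites upward, use normalization factors from stable sites instead.
- Fit all sites without protein correction as the main analysis. For biopsies taken within an hour or so, protein abundance usually changes little, and subtraction adds noise.
- Run site minus protein as a second analysis on the matched sites. Flag the remaining fifth as unadjusted, without imputing their proteins. For much later biopsies, give the adjusted results more weight, or use MSstatsPTM to account for both uncertainties.
- In limma, use ~ subject + time, with subject as a factor, eBayes with trend and robust enabled, and Benjamini-Hochberg correction. I'd require at least five complete pairs per site.

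Repeat the fit without the two affected volunteers, comparing fold changes because six pairs will weaken the p-values. If they agree, keep all eight. Otherwise, lead with the six and report both. As a quick positive control, ACC2 Ser222 should generally rise after hard cycling, if you detected it.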